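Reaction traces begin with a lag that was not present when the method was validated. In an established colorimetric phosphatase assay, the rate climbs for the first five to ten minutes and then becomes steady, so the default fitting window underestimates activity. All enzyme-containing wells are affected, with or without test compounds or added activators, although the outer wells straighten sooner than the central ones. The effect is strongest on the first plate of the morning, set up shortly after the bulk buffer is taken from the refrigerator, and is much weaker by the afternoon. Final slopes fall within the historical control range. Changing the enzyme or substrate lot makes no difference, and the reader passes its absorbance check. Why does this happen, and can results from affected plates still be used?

The likeliest cause is cold buffer warming up during the read. Phosphatase activity rises with temperature, so the rate climbs until the wells equilibrate. Outer wells warm first, and by afternoon the buffer has warmed on the bench.

To confirm this, run matched plates with cold and prewarmed buffer, checking a spare well with a probe. If the lag survives warming, try preincubating the enzyme with its cofactors, since slow activation is the next possibility.

To prevent it:

- Bring the day's buffer to assay temperature in a water bath, and check its pH there.
- Equilibrate the covered plate for 10 to 15 minutes, then start with prewarmed substrate.
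- Add a buffer temperature check to the method.

Many affected results should be recoverable, since the final slopes match historical controls:

- Refit the raw traces over one later window in which both central and outer wells are linear.
- Accept plates if controls pass, no edge pattern remains, substrate conversion is below about 10%, and absorbance is within the linear range.
- Repeat plates with only endpoint readings, too little linear data, or borderline results.

Do not use the original fits, even as percentages of control, because the bias depends on well position. Document the reanalysis as a deviation, and rerun a few samples to verify it.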